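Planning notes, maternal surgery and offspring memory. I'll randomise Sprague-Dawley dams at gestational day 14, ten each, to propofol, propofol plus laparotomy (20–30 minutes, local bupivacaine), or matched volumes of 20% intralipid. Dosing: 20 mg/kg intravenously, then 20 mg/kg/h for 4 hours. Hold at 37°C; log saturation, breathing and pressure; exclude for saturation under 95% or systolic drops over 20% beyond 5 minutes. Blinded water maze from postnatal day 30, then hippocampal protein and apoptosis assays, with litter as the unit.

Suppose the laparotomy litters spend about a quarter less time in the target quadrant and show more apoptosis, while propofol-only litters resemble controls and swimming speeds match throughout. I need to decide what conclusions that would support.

This would support concluding that maternal laparotomy under propofol impairs offspring spatial memory and increases hippocampal apoptosis, while this propofol regimen alone has no detectable effect.

Both anaesthetised groups receive the same dose, so the added surgery explains the difference. Could maternal hypoxia or hypotension be responsible instead? That would need sustained disturbance in the operated dams, which my monitoring and exclusions remove, and temperature is held constant. Matching swimming speeds argue against a motor deficit, and litter-level analysis avoids inflated significance.

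I'll describe the effect as that of surgery under propofol, since every operated dam receives both, and report apoptosis as an accompanying finding and possible mechanism.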